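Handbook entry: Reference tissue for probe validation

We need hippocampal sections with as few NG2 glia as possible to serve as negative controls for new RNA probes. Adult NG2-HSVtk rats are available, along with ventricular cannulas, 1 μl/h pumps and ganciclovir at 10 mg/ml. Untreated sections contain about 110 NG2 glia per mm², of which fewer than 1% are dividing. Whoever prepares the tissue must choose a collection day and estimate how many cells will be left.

1. Infuse continuously for two days. The daily dose is 10 mg/ml × 1 μl/h × 24 = 240 μg.

2. Plan on losing over 99% of the cells. Ganciclovir mainly kills dividing cells, so the resting rate suggests little depletion. However, NG2 glia divide to replace dead neighbors, apparently fast enough to expose virtually all of them within 48 hours. Multiplying 110 by a surviving fraction below 0.01 gives about one cell per mm² at most.

3. Do not collect on day one. Roughly 15% will remain, which is too many for a negative control.

4. Take hippocampus near the infused ventricle. Depletion is stronger on that side, and distant tissue may behave differently.

5. Count cells carrying both NG2 and Olig2, since debris and pericytes also stain for NG2. Confirm that Olig2-positive, NG2-negative cells have not increased, which would suggest marker loss.

6. Qualify each batch against vehicle controls, because results differ between laboratories. Check neurons too, as most may die and their transcripts would also decline.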